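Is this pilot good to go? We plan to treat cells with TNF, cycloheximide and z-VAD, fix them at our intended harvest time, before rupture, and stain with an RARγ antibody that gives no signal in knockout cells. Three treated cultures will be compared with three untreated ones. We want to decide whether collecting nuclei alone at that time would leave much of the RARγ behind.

Spurious cytoplasmic staining is what most people would query, but your blank knockout answers that.

You are following a single nuclear protein during cell death, when selective release and a more general escape can look identical. Indeed, this cocktail sends RARα into the cytoplasm too, so your images couldn't support a claim that RARγ is specially regulated.

Your decision, though, rests only on where the protein is. Cytoplasmic RARγ will be missing from a nuclear pellet whatever sent it out, and whatever else went with it.

Run the pilot as written. Measure the background-subtracted share of RARγ in the cytoplasm, and if that is more than you can afford to lose, harvest whole cells.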